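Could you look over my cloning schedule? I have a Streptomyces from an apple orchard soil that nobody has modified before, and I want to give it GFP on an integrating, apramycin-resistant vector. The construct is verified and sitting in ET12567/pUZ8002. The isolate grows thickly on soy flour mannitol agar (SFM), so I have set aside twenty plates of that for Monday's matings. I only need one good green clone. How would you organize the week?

Replace half of those plates with casein starch agar: 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7. An isolate can flourish on SFM yet yield no exconjugants there, so twenty identical plates could all fail together. How often this happens is unknown, and only parallel matings will tell you about yours.

Add 10 mM MgCl₂ to both agars. Move your construct into S17-1 too, since this methylating donor can give over tenfold more colonies if the recipient tolerates methylated DNA.

Heat spores for ten minutes at 50 °C, then pregerminate in broth for two hours at 37 °C. For each donor and agar, mix 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donors. Include plasmid-free donor controls. After 14–20 hours at 30 °C, overlay with nalidixic acid and apramycin at doses checked against your isolate.

Allow at least ten days. Shiny, nonsporulating colonies may be real, so restreak them on selective agar without added magnesium or calcium. Confirm both junctions and loss of the empty attachment site by PCR, and judge fluorescence against the wild type.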